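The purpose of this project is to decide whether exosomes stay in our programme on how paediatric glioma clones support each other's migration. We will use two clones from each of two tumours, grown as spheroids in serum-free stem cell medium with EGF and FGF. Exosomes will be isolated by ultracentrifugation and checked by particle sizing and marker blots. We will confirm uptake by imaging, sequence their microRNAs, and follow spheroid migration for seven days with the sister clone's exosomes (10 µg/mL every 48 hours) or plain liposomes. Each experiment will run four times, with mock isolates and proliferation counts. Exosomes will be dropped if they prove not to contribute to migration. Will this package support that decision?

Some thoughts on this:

Dropping exosomes would rest on a negative result, so what would unchanged migration actually mean here? It could mean that the preparation was poor or never entered the cells, but sizing, marker blots and uptake imaging cover that reasonably well. Could vesicles in the medium mask an effect? There is no serum to supply them, and mock isolates account for material carried through the spin. Growth could masquerade as migration over seven days, especially with EGF and FGF present, but the proliferation counts should expose that.

What about the exosomes the spheroids make themselves? Every recipient clone is also a producer, and its cells are packed together, releasing vesicles into narrow spaces where local concentrations can be high. The liposome arm therefore already contains exosomes, and the comparison is between a normal supply and that supply plus extra. If sister clones share the relevant cargo and the response is near its plateau, another 10 µg/mL could do nothing even though migration depends on exosomes. Four repeats would only measure that absent difference more precisely. Would the microRNA profiles help? They describe cargo, but cannot show that cells need it.

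To learn whether exosomes contribute, I have to take them away while the clones are supporting each other. Rab27a knockdown or GW4869 can reduce release, although either may affect movement by other routes. Restoring migration with purified exosomes would distinguish those side effects from a real dependence.

I am confident that the package as written could justify keeping exosomes but could not justify dropping them, because the risk of a false negative remains. I would add a secretion-blocking experiment in single-clone and mixed spheroids, with two precautions: confirm that vesicle release falls without loss of viability, and include an arm given back the sister clone's exosomes. Drop exosomes only if the clones still help each other migrate despite substantial depletion and supplementation also does nothing.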